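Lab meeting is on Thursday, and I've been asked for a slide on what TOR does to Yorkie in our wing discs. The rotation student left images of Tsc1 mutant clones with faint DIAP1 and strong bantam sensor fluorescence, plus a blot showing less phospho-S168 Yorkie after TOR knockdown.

I can't call this inhibition of Yorkie by TOR. Overactive TOR can diminish DIAP1 and bantam together without measurably affecting Yorkie, so their agreement settles nothing. The blot doesn't help, because low TOR makes Yorkie less phosphorylated and more nuclear even while its binding and output shrink.

My slide will show the observations and propose fj-lacZ, ex-lacZ and minimal diap1 enhancer reporters in both conditions, validated with Yorkie knockdown. Enhancer ChIP will resolve any conflict. Evidence for Yorkie independence is slim, so I'll let those measurements decide.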